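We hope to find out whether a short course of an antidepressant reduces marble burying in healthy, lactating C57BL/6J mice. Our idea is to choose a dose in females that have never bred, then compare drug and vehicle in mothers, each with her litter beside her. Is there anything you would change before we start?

Take the pups out. With them, dams bury about one marble in 20, in familiar or fresh cages, leaving almost nothing to reduce. Keep litters warm elsewhere, separate drug and vehicle mothers for 30 minutes, then offer 20 marbles for 20 minutes. Count those at least two-thirds covered.

Repeated low-dose citalopram returns separated dams to roughly that low score, yet does nothing detectable to burying in females that have never bred. I suspect lactation heightens drug sensitivity. Choose your dose in separated mothers, and report burying during pup separation.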